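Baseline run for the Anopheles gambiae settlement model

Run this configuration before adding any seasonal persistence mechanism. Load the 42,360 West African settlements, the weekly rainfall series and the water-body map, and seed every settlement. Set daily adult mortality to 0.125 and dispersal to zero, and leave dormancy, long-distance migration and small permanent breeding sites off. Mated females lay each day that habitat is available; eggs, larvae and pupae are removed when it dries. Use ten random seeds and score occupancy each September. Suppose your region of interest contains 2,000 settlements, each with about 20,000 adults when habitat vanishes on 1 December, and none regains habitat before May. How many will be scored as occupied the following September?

I need to set the starting population against the length of the drought. There are 2,000 times 20,000, or 40 million, adults. With aquatic stages removed and no immigration, nothing replaces them between 1 December and 1 May, which is 151 days.

Daily survival of 0.875 halves the population about every 5.2 days. Over 151 days that is roughly 29 halvings, leaving a fraction of about 2 in a billion. A typical settlement loses its last adult after about 80 days, and the whole region after about 135.

My concern is that constant mortality lets a few adults live implausibly long, and 40 million is a lot of chances. But the expected number alive on 1 May is only about 0.07 across the region, or roughly 0.035 females at an even sex ratio. If the code treats 0.125 as a continuous rate, that becomes about 0.13 females. A survivor must also be mated, last until her own habitat returns and leave a lineage that establishes. Survival would need to be hundreds of times higher to occupy even 1% of settlements, so this tail does not change the picture.

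I expect zero of the 2,000 settlements to be occupied the following September, taking mosquitoes to be simulated as whole individuals. Most or all of the ten seeds should give exactly zero, and an occasional seed might retain a single settlement, which cannot spread with dispersal off. That is the appropriate baseline for testing persistence mechanisms.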